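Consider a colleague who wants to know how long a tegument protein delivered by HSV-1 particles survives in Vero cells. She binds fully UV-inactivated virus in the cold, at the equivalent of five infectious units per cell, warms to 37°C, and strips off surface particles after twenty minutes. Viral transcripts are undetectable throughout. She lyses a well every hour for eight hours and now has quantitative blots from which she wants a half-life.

Fit the decay from the samples she already has, counting time from the end of the entry period. Normalize each band to a loading control, check that the signals lie in the linear range, and plot their logarithms against time. If the points follow a line of slope −k, the half-life is ln(2)/k. Independent infections will give her the uncertainty.

You may be wary of pooled HSV-1 time courses, and when they depend on viral gene expression you should be. Genomes that reach the nucleus together can still start working at quite different times, so one lysate contains several stages. In that setting we would shift to 39°C, which tightens onset most, and use a multiplicity of around 20.

But look at her inoculum. It is inactivated, and it makes no transcripts. Every molecule on her blot came in with a particle, during a window that is short relative to her experiment. The variable wait for expression never enters the measurement. Entry really does start her clock, and the ordinary shift to 37°C serves her well.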